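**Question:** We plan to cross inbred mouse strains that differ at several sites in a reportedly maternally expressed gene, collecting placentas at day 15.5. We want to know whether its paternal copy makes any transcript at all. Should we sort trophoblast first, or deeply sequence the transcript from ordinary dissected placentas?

**Best answer:** Unsorted tissue mixes a compartment with its surroundings, just as grinding an insect's gut credits wall enzymes to its contents. Here, maternal cells along the invasion boundary may contribute heavily. Correction against bulk decidua probably misses their specialised genes, leaving a maternal excess that cannot establish imprinting.

That matters when the conclusion rests on a ratio. Yours rests on the presence of paternal transcripts, and the mother lacks the father's variants. Her cells may dilute those reads, but any genuine ones must come from the conceptus.

Use the dissected placentas. Sequence deeply with the usual control lacking reverse transcriptase, and look for paternal variants reproducibly above sequencing error.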